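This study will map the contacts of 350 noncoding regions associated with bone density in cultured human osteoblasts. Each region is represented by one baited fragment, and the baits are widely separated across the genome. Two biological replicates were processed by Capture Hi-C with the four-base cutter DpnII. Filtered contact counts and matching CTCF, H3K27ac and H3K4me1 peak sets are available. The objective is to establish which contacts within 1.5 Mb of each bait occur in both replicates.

**Rationale.** Replication will be defined by distance between calls. As with dispersed promoter baits, sparse sampling can shift a peak by several fragments, so requiring identical fragment pairs would understate reproducibility. In promoter captures, exact agreement ranges from below 10% with ChiCMaxima to roughly 50% with GOTHiC. Greater agreement does not establish greater accuracy.

**Calling.** We will exclude sparse trans contacts and artificially enriched bait-to-bait contacts. For each replicate, counts within 1.5 Mb of each bait will be smoothed by loess (span 0.05). ChiCMaxima will identify maxima in sliding windows of 20 covered fragments. Because window size affects calling most, we will repeat this with 50, expecting fewer, better-supported calls biased toward short distances. A maximum will pass if its smoothed signal exceeds the bait's geometric mean, exp(mean(ln count)), across covered fragments in the same 30 kb distance bin.

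**Primary analysis.** Each call will be assigned its distance to the closest same-bait call in the opposite replicate. That distribution will determine the tolerance. The starting value will be 20 kb, which can also suit four-base cutters. Only calls supported in both replicates within the tolerance will be retained. Exact and tolerant agreement will be expressed as fractions of each replicate's total calls.

**Verification.** Findings differ among laboratories and may not transfer to this panel. We will therefore assess CHiCAGO under the same matching rules, running replicates jointly for its final list. Unmatched calls will be inspected on overlaid, quantile-normalized, smoothed profiles. As indirect support, enrichment for each chromatin feature will be calculated as the proportion of called other ends overlapping peaks, divided by that proportion among all mappable non-bait fragments.

**Interpretation.** Tolerant matching increases agreement but cannot resolve individual enhancers. Local-maximum calling has unknown sensitivity and supplies no strength or significance score, so both callers will inform conclusions about particular loci.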